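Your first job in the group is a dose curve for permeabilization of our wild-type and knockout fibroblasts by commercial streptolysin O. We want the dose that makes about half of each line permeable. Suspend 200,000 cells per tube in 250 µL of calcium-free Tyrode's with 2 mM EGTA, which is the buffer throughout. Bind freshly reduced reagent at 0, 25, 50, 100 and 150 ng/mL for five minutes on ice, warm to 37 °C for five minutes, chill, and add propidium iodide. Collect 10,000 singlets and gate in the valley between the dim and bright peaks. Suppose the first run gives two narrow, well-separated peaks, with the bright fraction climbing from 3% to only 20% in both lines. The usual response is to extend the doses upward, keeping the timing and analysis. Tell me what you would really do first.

I have a response that rises with dose but stops short of half, so I need to know whether toxin is limiting or something else is holding the number down.

Longer at 37 °C would allow more pores to form, but ordinarily it would also let cells reseal before the dye arrives. Here, though, the buffer is calcium-free with 2 mM EGTA throughout, so rapid calcium-dependent repair should be largely blocked. I have little reason to think resealing hides many permeabilized cells. Longer binding or warming might add some positives, but five minutes each is reasonable, and prolonged EGTA exposure could raise my comfortably low 3% background.

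Could the gate be missing weakly permeabilized cells? Too little dye or time for uptake would tend to give a smear or overlapping peaks. Mine are narrow and well separated, so moving the gate within the valley would change almost nothing.

Fewer cells would leave more toxin for each, at the cost of fewer events, but with cell number fixed I can get the same benefit by raising the dose. Oxidation is addressed by fresh reduction. The commercial stock could still have modest activity per nanogram, which would fit the similar response in both lines, but that also calls for more of it.

At very high doses, cells could disintegrate and drop out of the singlet gate, so the bright fraction would understate the damage, and collecting a fixed 10,000 events would conceal the loss. Yet my curve is climbing, most recorded cells exclude dye, and the bright ones form a tight population. Nothing suggests I have reached that range. This looks like the foot of an ordinary dose curve.

I would extend the doses upward with the same timing and analysis, using 0, 150, 300, 600, 1,200 and 2,400 ng/mL in both lines, then fill in around each halfway point. As I am entering a higher range, I would compare cell recovery with the untreated tube. I am fairly confident this will bracket the dose, though the first run cannot tell me where it lies or whether the lines will differ.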